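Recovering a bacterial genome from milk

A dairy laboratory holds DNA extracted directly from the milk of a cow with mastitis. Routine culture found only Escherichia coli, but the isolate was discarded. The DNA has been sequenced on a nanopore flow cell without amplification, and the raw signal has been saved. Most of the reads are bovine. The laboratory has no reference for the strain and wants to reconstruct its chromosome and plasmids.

Removing bovine reads is only the first stage. The unaligned remainder still holds cattle repeats and probably poor reads. Assembled whole, it can give a tangled chromosome and repeat contigs that resemble plasmids. A read should therefore also show positive evidence of bacterial origin. E. coli supplies this through Dam, an enzyme that mammals lack, which places 6-methyladenine (6mA) at its recognition sites. These marks can be called reliably without a bacterial reference, whereas Dcm cytosine calls are more vulnerable to basecalling errors.

1. Basecall with a 6mA model matched to the flow cell. Retain the MM and ML tags, which are usually lost on conversion to FASTQ.
2. Align to the most complete cattle genome, including mitochondria. Reserve the aligned reads as negative controls.
3. Find the Dam sites in each unaligned read's own sequence. They occur about once per 256 bases.
4. Call a site methylated at a probability above 0.8 and unmethylated below 0.2. Calculate each read's score as methylated / (methylated + unmethylated).
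5. Plot the scores for both groups. Cut in the valley below the methylated peak, where almost no bovine reads pass. Begin with a minimum of three called sites and a score of 0.5.
6. Divide the selected bases by the expected genome size to obtain depth. Only then subsample, if needed, and assemble.

Confirm that the graph is simple, that the dam gene is present, and that every plasmid is methylated and unlike cattle repeats. Small or site-poor plasmids can be filtered out, so search the rejected reads and use PCR before reporting one absent.

The procedure fails with amplified DNA or Dam-negative strains and cannot separate two Dam-positive species. Its cutoffs are provisional, and the evidence for it is narrow. Newer chemistry, quality filtering and better host references may reduce the gain. Measure it by also assembling all unaligned reads and a random subset as large as the selected set.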